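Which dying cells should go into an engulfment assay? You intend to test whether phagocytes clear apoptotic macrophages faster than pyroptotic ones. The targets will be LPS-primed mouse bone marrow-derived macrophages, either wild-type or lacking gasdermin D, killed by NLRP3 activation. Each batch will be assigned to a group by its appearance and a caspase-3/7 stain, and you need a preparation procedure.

Plan on 5 mM ATP. Nigericin can leave knockouts looking necrotic despite active apoptotic caspases, undermining your group assignments. The stain cannot rescue them, because pyroptotic cells stain too, although signal preceding propidium iodide entry supports apoptosis.

Outcomes vary by lab, so first film both genotypes with each trigger. Include ATP with an NLRP3 inhibitor, since ATP can shrink cells independently. If stained knockouts balloon with nigericin but shrink with ATP, and inhibition blocks lasting fragmentation, prepare targets with ATP and collect the knockouts before they leak.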